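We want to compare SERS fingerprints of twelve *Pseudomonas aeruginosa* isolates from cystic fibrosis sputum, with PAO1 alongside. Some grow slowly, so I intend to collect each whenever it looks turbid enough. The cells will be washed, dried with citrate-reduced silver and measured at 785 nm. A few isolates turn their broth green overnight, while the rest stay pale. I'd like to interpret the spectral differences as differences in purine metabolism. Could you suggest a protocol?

Replace harvesting by eye with a fixed time and density, and find out what produces the bands before you interpret them. Washed PAO1 gives a spectrum dominated by pyocyanin at 6 hours, yet the pigment is insignificant at 3 hours and in cells from blue-green 24-hour broth. Neither washing nor sorting your isolates by colour will therefore guarantee nucleobase spectra. Some other isolates do suit the nucleobase assignment, so each of yours needs its own check.

1. Start the cultures at OD 0.15 and sample at 3, 6 and 24 hours, on three separate days.
2. Bring every sample to OD 0.3, concentrating slow growers if necessary. Density differences of five- to tenfold can change the pattern.
3. Spin 1 mL at 9,000 × g for 3 minutes. Wash three times in water to remove medium, which mimics bacterial bands.
4. Mix the pellet with 80 µL of colloid, spot 10 µL drops on aluminium foil within 10 minutes, and air dry for 90–180 minutes.
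5. Pass the final wash through a 0.22 µm filter and dry 60 µL with 80 µL of colloid in the same way. Include blank colloid and a pyocyanin standard.
6. Read the dried rings using a spot about 60 µm wide.

If an isolate shows pyocyanin with cells alone, record it as cell-associated, without treating it as a measure of intracellular content. If the wash also shows it, add washes and measure again. If it never appears, turn to nucleobase standards, but do not call the isolate a non-producer.

Next, choose one harvest time for the whole panel from the day-to-day agreement. Six hours is usually the most consistent. Consider pyocyanin alongside the guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹, and discuss purines only for spectra whose whole pattern supports that assignment against standards on your own colloid.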